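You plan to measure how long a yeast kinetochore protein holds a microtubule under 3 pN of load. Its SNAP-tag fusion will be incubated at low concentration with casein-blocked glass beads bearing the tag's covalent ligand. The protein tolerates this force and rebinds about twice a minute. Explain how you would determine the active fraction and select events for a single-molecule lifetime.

**Model answer.** A dilute molecule is being offered a large, supposedly indifferent surface. Weak contacts in sufficient numbers can capture part of such a sample and change its behaviour. Even the water-loving dye pyranine gives up protons more slowly inside neutral vesicles, probably through association with their membranes.

Here the casein could capture uncoupled protein, raising the apparent active fraction and adding events cut short by anchor failure. In actin assays, blocked and covalently coupled beads can bind once only, probably because load detaches adsorbed protein. For this protein, that is a suspicion to test.

I would prepare beads without ligand, then block them, add the full fusion, wash and assay them identically. Every bead would get three minutes of contact, and count as active only after two separate loaded events. If ligand-free beads passed, I would improve washing or demand more events. Keeping single-event beads in the denominator, I would dilute to about 10% active, and use lifetimes only from repeat binders that always release in one step.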